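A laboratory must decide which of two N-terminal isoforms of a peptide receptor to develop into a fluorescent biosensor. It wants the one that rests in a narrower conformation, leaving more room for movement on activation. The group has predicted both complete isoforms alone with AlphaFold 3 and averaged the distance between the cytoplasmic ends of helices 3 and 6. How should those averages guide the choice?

Consider how each distance is generated. The predictor positions all residues together, and it can put the disordered C-terminal tail in the vacant effector cavity. The helices then accommodate it, whatever its confidence score.

Let f be the fraction of models with insertion, m the mean distance without insertion, and m + b the mean with it. The overall mean is

D = (1 − f)m + f(m + b) = m + fb.

For two isoforms, it follows that

D₁ − D₂ = (m₁ − m₂) + (f₁b₁ − f₂b₂).

The second term could reverse the ranking. We expect b to be positive, but neither b nor f is well characterized, so estimate both from the models.

Erasing tail coordinates changes no helix distance. Discarding models with insertion is also unreliable, because already open cavities may admit tails more readily. Removing the tail from the input forces f to zero.

Therefore, end both sequences at the same residue just past helix 8, predict about 100 models apiece, and compare the new distributions. The narrower isoform is a candidate for bench testing, since these distributions are not equilibrium populations.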